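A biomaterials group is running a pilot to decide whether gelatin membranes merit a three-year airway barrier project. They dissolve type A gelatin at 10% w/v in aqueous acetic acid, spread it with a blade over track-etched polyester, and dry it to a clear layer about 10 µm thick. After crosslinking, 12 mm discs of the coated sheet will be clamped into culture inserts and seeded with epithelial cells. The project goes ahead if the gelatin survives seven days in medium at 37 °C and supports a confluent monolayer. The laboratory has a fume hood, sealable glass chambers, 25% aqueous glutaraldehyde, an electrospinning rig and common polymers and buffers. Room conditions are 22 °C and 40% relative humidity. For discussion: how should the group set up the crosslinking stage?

The gelatin has to become insoluble before it gets wet enough to move. Drying from acetic acid can leave few of the triple helices that hold gelatin together in cool water, so in a glutaraldehyde bath we would risk losing material before the crosslinks formed. Vapour avoids that race, provided nothing else spoils it.

In a sealed chamber over 25% glutaraldehyde, the film meets mostly water vapour, and it will swell and soften well beyond its state at 40% humidity. That could fuse electrospun fibres, but we have a continuous layer with no fine structure to lose, and the polyester carries it. Here the moisture helps, because it loosens the chains and lets aldehyde in. For the same reason, a crosslinked skin over a soluble interior is unlikely across only 10 µm and a day's exposure.

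Could leftover acetic acid keep the lysines protonated and unreactive? It could slow the reaction, but the acid is volatile and has only a short way to travel out of a thin film during drying. The layer might also lift when it swells, although gelatin that entered the pores should help anchor it and the insert will clamp its edge. Neither concern justifies redesigning the pilot.

The cells, however, will sit directly on any unreacted aldehyde. If that killed them, we could reject a three-year project for a fault in our washing.

So we use ordinary vapour crosslinking, and I am fairly confident it will give a layer that lasts the week. We place the fully dried sheets, gelatin side up, on a rack above 25% glutaraldehyde in a sealed glass chamber in the hood, at 22 °C for about 24 hours as a typical starting time. Before seeding, we air them, quench in about 0.1 M glycine at neutral pH and wash thoroughly.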